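# Cross-check directional asymmetry from trap jumps with slow ramps

When you use an optical trap to test whether a protein's grip on its filament depends on pulling direction, the answer can depend on the protocol. The mouse dynein stalk and microtubule-binding domain, fused to seryl-tRNA synthetase (SRS-α) and not cross-linked, releases faster forward than backward under square-wave trap jumps, yet shows no detectable asymmetry under slow ramps. Jumps give higher forward rates, while backward rates agree.

The difference belongs to the whole protocol. Besides loading speed, the assays differ in whether trap or stage moves, whether force holds or rises, and how events are selected and converted to rates. One possible explanation is that the jump's loading spike, up to about 25,000 pN/s, changes how the bond breaks. Another is that the assays sample an unaltered bond differently: jump event selection could bias rates, or ramps, which break this bond at around 1 pN, could miss real asymmetry at higher forces.

Before attributing asymmetry to the protein, run slow ramps on the same preparation, copying the whole procedure before varying its parts. Hold the trap still and sweep the stage both ways along the filament. Load at a nominal 5.6 pN/s, using settings from about 0.025 pN/nm at 225 nm/s for weak binders to 0.06 pN/nm at 90 nm/s for strong ones. Keep only attachments that start at zero force, and fit lines to the last 200 ms before rupture to obtain the actual loading rate r(F). Above 0.5 pN, calculate the unbinding rate as k(F) = r(F)p(F)/S(F), where p is the probability density of rupture forces and S is the fraction surviving to force F.

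Overlay jump and ramp rates for each direction at forces where both have enough events. Poor overlap leaves the question undecided. If the rates disagree, try varying only the jump's rise time at a fixed plateau force, checking that few bonds break during the rise. Rates that approach ramp values as the rise slows support loading history, while unchanged rates point toward the other protocol differences.

Don't assume that the discrepancy carries over to other fragments, whole motor domains or other proteins. Asymmetry can survive slow ramps, as it does in the nucleotide-free yeast dynein motor domain and the cross-linked yeast SRS-α fusion. Jumps also remain appropriate when sudden loading is itself your subject.

If the two protocols agree, use jumps within that force range. If they disagree, report both results and describe the asymmetry as protocol dependent.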